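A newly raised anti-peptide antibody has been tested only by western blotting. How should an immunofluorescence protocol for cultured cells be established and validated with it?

Start by comparing fixatives on positive cells and matched knockout or knockdown cells, since a peptide recognised on a blot may be buried in the folded protein.

Try 4% formaldehyde for 15 minutes followed by 0.1% Triton for 10, alongside methanol at −20°C for 10 minutes. Block in 3% BSA and titrate affinity-purified antibody from 0.2 to 10 µg/ml overnight at 4°C. Include secondary-only and preimmune IgG controls. If both preparations are blank, try hot citrate retrieval after formaldehyde, or replace Triton with denaturing retrieval (5% SDS in Tris-EDTA, pH 9.0, for 30 minutes, then 95°C for 5, and wash well). Success varies, so check any new signal against depleted cells.

The strongest validation is loss of signal in the depleted cells at identical imaging settings. Support this with a matching pattern from tagged protein (use a small tag, as fluorescent proteins can alter localisation) or an antibody against another epitope. Peptide competition is weaker evidence, because it also blocks cross-reactive binding. If nothing gives specific staining, tag the protein instead.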